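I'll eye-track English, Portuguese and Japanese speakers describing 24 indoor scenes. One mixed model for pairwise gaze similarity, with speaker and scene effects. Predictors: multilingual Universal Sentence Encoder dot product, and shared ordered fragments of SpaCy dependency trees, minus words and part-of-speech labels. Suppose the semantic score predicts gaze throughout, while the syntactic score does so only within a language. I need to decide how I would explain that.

The two scores could overlap, since descriptions with similar meanings often have similar structures, and the encoder is not blind to grammar. Could one be taking the other's credit? With both in the same model, each coefficient reflects what that score adds beyond the other, so overlap mainly widens the intervals. Stripping words and part-of-speech labels also removes most content from the trees. For grammar to explain the semantic effect, it would have to do so even between English and Japanese, where the constructions differ sharply. And if the scores were nearly redundant, I would not expect both to contribute within a language. Overlap is therefore an unlikely explanation for this pattern.

I would say that people who express similar meanings look at a scene in similar ways, whatever their language. Within a language, shared structure adds information, plausibly because it tracks the order in which things are inspected and mentioned. Across languages, the same gaze sequence can map onto different ordered trees, so fragment matching loses that predictive value.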